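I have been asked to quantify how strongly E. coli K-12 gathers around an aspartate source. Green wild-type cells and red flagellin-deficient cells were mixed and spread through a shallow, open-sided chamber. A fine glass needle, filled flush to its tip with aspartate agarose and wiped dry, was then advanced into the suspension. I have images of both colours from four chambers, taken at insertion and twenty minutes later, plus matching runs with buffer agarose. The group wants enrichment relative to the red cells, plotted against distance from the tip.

My first question is whether the red cells can serve as a denominator close to the source. They can fail when a suspension is loaded around a gel that has already set. A cell-free layer of liquid probably stays against the gel, and while swimmers cross it in seconds, non-swimmers can take hours. Dividing by their nearly empty band then exaggerates attraction.

Here, though, the cells were in place first, and a dry needle entered liquid that already held both strains. There was no earlier liquid for the suspension to displace. The red cells are a reasonable reference, so I will do the analysis as requested.

1. I will mark the gel surface at the tip as zero distance and mask the needle shaft.
2. I will count each colour in bands 10 µm wide, dividing by the unmasked area of each band to get density.
3. I will divide each profile by its own distant plateau, which removes any inequality in the starting mixture.
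4. For each band, I will calculate enrichment as normalized green density divided by normalized red density. A value of one means no enrichment. The innermost bands have small areas, so I will pool neighbouring bands if counts are low.
5. I will process the insertion images and the buffer runs in the same way. The former give the starting distribution, and the latter show whether swimmers collect at a needle without aspartate.
6. I will average the twenty-minute curves and show their spread, treating each chamber as one replicate.

If the ratio rises toward the aspartate tip beyond anything seen with buffer, I will report that as attraction. The images I already have are enough for the job.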